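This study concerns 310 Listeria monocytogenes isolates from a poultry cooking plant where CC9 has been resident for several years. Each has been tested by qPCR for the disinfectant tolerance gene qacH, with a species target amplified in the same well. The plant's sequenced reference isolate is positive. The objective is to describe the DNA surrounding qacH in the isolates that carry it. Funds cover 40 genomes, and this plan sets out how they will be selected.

**Rationale.** Discarding qPCR negatives is unsafe when a gene stands in for membership of a strain. The CC9 marker lmo1118, for example, can be absent from very close relatives of a positive reference, so tracing work should exclude isolates only by assigning them to another clonal complex. Here the assayed gene is itself the subject. An isolate that has lost qacH falls outside the objective however closely it is related to the reference. We will therefore select from the positives and will not type the negatives further.

**Calling results.** Ct cutoffs will be set from known carriers and non-carriers at comparable DNA input. Wells with an intermediate signal or a failed species target will be repeated. Isolates with valid negative results will be set aside.

**Selection.** Up to 40 positives will be chosen to cover the available rooms and sampling dates.

**Analysis.** We will locate qacH in each assembly, compare its flanking regions and inspect reads wherever the assembly breaks nearby. Conclusions will apply to the carriers detected by this assay.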